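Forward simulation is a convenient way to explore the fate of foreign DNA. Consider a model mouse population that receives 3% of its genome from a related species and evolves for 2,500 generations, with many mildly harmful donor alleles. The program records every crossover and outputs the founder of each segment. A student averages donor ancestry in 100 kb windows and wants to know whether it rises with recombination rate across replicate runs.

Old introgressed tracts are short, especially where recombination is high. When they must be inferred from sequence, callers miss many, so maps disagree below megabase scales and can correlate negatively with recombination through error alone.

Here, however, ancestry is recorded directly, and even the shortest tract is counted. There is no detection step to cross-check. The student should simply correlate windowed ancestry with the model's recombination rates in each run, then report the mean and its standard error across runs. A reliably positive value reflects selection against donor DNA.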